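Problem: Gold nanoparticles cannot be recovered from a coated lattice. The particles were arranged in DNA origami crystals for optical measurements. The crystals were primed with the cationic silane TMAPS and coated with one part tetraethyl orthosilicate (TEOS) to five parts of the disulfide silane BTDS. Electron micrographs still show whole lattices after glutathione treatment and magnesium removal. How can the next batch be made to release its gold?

The telling detail is the TEOS. It probably builds an uncleavable network before much of the bulkier, slower BTDS is incorporated, so even a minor share can control the shell's behavior. The feed ratio does not tell you what was deposited.

Remake the coating without TEOS, using a generous dose of BTDS. Shake 40 µL of crystals (30 nM monomers) with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C. Add about 1.9 µL of undiluted BTDS, warm stepwise to room temperature over about eight hours, and shake overnight. Increase dose and time if the unreduced shell fails to protect the lattice.

Incubate portions with and without fresh 10 mM glutathione for three hours. Wash, then hold them in magnesium-free Tris-acetate-EDTA for at least three hours beside bare and TEOS-coated controls. Only bare and reduced BTDS lattices should appear disassembled by electron microscopy.

Evidence on blends is thin and results differ between labs, so check a small gold-loaded batch first.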